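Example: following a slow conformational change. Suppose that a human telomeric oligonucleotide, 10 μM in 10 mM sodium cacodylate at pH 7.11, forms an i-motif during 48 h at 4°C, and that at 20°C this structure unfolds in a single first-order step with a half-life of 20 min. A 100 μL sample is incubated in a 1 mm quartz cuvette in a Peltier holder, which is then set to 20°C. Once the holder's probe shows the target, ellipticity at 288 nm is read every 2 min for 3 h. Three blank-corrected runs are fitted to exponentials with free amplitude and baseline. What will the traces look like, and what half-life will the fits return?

The probe reports the holder's temperature, so the solution will still be slightly cooler when recording begins. What matters is how long that lag lasts compared with unfolding. Heat crosses a millimetre of water in several seconds, and allowing for the quartz walls and imperfect contact, the sample should settle within roughly a minute. Against a 20 min half-life, this affects the first point or two at most. Any unfolding during warming merely reduces the starting amplitude, which the fit leaves free, and shifting the time origin of an exponential does not alter its rate constant.

Each trace will therefore begin with the strong positive ellipticity of the i-motif at 288 nm and fall smoothly to the lower plateau of the unfolded strand. Half of the decaying signal will remain at 20 min, a quarter at 40 min and an eighth at 60 min. Three hours covers nine half-lives, leaving about 0.2% and defining the baseline well. The three fits will return a rate constant near 0.035 per minute, or a half-life of about 20 min.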